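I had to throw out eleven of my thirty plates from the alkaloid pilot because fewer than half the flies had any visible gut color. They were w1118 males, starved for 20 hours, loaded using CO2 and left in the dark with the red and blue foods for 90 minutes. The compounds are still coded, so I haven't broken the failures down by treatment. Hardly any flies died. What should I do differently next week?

Drop the CO2 at loading. It's my best bet, because its effects on feeding can last through much of a 90-minute run. Sort the males at least a day before starvation starts, then tap or aspirate them into the plates awake. Give them two hours at 25°C in a humid, dark box, at the same time each morning.

Before rerunning, have a colleague with the key tally the failures by compound and dye, or group them by code yourself. Failures scattered across treatments point to handling or hunger, especially if they track day or loading order. If they cluster, that alkaloid may be suppressing feeding altogether, which is a result you'd lose by discarding plates. Check that its food hasn't faded or precipitated, then try it at threefold and tenfold lower doses. If papaverine is in the set, have your colleague always put it in the red food (sulforhodamine B), because it can make indigo carmine less visible over time, so fed flies look empty.

Early next week, compare awake and CO2 loading on about four sucrose-only plates each, aiming for at least 70 to 80% colored. If awake flies still feed poorly, extend starvation to 24 hours on wet tissue, as your low mortality leaves room for that, and use fresh, moist food with at least 5 mM sucrose. If bellies are tinted but hard to call, increase the dyes.

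Keep red against blue sucrose-only controls in every run, and record the fraction feeding on every plate, including those you exclude.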